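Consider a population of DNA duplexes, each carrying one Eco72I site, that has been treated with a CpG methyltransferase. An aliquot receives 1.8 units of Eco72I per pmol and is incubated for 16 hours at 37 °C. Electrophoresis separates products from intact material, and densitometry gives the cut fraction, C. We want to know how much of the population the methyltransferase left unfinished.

Each duplex has zero, one or two methylated strands at the site. Call these fractions N, H and F, so the unfinished fraction is U = N + H.

Each class contributes its abundance multiplied by its probability of cleavage. That probability is one for N and nearly zero for F. For H it is an intermediate value, h, because a lone methyl group on either strand gives only partial protection. Therefore:

C ≈ N + hH.

At one extreme, every unfinished molecule is unmethylated and U = C. At the other, every one is hemimethylated and U = C/h. Hence:

C ≤ U ≤ min(1, C/h).

Here h is very roughly 0.5, so equating U with C can miss half the unfinished DNA. A half-cut sample might contain no fully methylated molecules at all.

That value rests on little evidence, and it cannot be derived from enzyme units. Nor is it a relative rate, since the unmethylated reaction has already ended. Obtain h by digesting both synthetic hemimethylated forms, with matching flanks, beside the sample. Include unmethylated and fully methylated duplexes to verify the other two probabilities.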